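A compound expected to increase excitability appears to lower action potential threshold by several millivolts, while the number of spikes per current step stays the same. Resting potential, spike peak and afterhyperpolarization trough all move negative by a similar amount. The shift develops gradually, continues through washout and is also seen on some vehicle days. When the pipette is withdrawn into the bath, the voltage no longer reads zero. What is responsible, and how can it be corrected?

This is electrode offset drift, most likely from a poorly chlorided pipette wire or bath reference. It shifts every measured voltage equally without changing firing.

Rechloride the wire in bleach for 15 to 30 minutes, rinse it, and check that an open pipette drifts less than 1 to 2 mV over a recording's duration. If drift persists, replace the reference, stabilize bath level and temperature, and try a 3 M KCl agar bridge. A model cell will reveal any amplifier drift.

For existing data, subtract the withdrawal offset interpolated over time only if the drift was roughly linear. Otherwise, use rheobase and threshold relative to the immediately preceding resting potential, compared with vehicle. As it stands, the threshold shift is not evidence of a drug effect.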